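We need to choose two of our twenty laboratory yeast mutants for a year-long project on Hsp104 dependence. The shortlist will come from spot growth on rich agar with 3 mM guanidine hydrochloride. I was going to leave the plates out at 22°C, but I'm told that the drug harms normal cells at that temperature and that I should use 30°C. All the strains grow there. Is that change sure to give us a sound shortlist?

You can rely on it to deal with the background growth problem. On rich agar, 3 mM guanidine hydrochloride inhibits wild-type laboratory budding yeast at about 22°C, sometimes completely, whereas growth at 30°C is nearly normal. That benefit holds whatever causes the toxicity, and you don't need a pilot comparing temperatures. A ranking made at 22°C could commit your year to strains that merely share their parent's response.

The warmer plates will identify mutants that are unusually sensitive to guanidine. Showing that they need Hsp104 takes a genetic test as well.

Using a stock dissolved in water, prepare YPD with 3 mM drug, along with matching plates without it. Spot serial dilutions of the mutants and their wild-type parent on both, and incubate everything together at 30°C. Rank the mutants by how much growth each loses against its own untreated control, with the parent as your baseline. Then introduce an HSP104 deletion or dominant-negative allele into the leading candidates, and give the project places to those whose defect is reproduced.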